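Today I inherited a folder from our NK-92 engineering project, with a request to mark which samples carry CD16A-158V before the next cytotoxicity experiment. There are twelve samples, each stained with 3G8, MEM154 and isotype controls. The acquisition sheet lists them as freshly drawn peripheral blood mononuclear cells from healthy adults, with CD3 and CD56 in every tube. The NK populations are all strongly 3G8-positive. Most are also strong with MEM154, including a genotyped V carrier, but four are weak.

The key step is to gate the CD3-negative, CD56-dim NK cells and compare MEM154 with 3G8 within that gate. I will express each signal as geometric mean fluorescence over its isotype and use the genotyped carrier as my positive reference.

The project name made me pause, because engineered NK-92 cells can express V and still give very little MEM154 signal, probably owing to their low receptor density. For such a line I would want sequence before writing F. However, the acquisition sheet says these tubes contain fresh blood cells, and their strong 3G8 staining shows the abundant CD16 expected of primary NK cells. This is the material on which MEM154 distinguishes the variants well, and my reference is the same kind of cell.

I can therefore use the standard interpretation. The eight samples that are strong with both antibodies get marked as V carriers, and the four with strong 3G8 but weak MEM154 get marked as F/F by phenotype. I will send the table on so the experiment can go ahead.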